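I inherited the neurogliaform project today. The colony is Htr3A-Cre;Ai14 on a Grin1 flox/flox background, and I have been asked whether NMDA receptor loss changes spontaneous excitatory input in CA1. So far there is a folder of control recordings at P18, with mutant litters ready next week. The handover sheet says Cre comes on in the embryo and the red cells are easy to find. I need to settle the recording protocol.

Ordinarily I would average all red cells, but that could halve the effect. Despite its early onset, this driver leaves about half with NMDA/AMPA ratios above 1, and only a quarter at zero. Older pups are unlikely to help, and the allele's success with Nkx2.1-Cre doesn't transfer.

I'll finish every recording by dividing the isolated NMDA peak (+50 mV) by the AMPA peak (−70 mV), then split cells at my control minimum. Those above it become same-slice controls. I mustn't sort by event rate, since that is my outcome. These fractions are thinly supported, so I'll check them in the first litters.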